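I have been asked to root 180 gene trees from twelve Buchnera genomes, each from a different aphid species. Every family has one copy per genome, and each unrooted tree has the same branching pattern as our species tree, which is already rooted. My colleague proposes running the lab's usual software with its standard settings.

Would the defaults mislead me? Parsimony reconciliation struggles when transfers or reconstruction errors create conflict with the species tree. That is when I would raise loss/duplication/transfer costs from 1/2/3 to 1/2/5, and favor minimal ancestor deviation for noisy trees or for heavy transfer, which forces roots toward the tips. But these single-copy trees have no conflict at all. Placing each root at the species root requires no duplications, transfers or losses, so it costs zero, while any other position requires events. Changing positive weights cannot alter the winner. I will run the standard settings.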